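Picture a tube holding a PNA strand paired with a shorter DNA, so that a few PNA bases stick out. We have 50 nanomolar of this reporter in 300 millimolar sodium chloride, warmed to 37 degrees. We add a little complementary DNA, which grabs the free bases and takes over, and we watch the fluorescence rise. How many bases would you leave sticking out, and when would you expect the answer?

Many of you will say six bases and under a minute. That works when every strand is DNA. Here the invader must break stronger PNA–DNA pairs, which probably explains why it is so much slower. Lengthening the toehold keeps helping right through ten bases, so take ten. Even then, you only approach 10⁵ per molar per second.

Now divide 2.3 by the rate constant times the reporter concentration. Ninety percent signal takes eight minutes if you are lucky, and around 25 if it runs threefold slower. Few sequences underpin these numbers, so watch yours for an hour.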